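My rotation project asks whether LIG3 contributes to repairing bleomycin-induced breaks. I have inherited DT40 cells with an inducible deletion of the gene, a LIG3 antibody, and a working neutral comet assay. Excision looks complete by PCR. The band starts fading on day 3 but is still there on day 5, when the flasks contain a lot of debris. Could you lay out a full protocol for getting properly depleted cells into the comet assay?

Choose the day by enzyme activity, and accept a visible band. Ligation generally collapses by days 2 to 3 and apoptosis begins near day 4, so the blot stays positive beyond the useful period.

1. Collect induced and uninduced cells every day through day 5, plus day 3.5. Score apoptosis in each sample.
2. Freeze and thaw the cells three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze. Crude extract is enough, because joining under the following conditions depends mainly on LIG3.
3. Mix 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid in 20 µl of 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Incubate for one hour at 25°C.
4. Remove protein and separate the DNA on agarose. The joined fraction is products/(products + linear substrate), with circles, dimers, and multimers all counted as products. Read residual activity against dilutions of control extract.
5. Test that the loss is real. Raising depleted extract from 0.5 to 5 µg should still give no joining, whereas adding about 5 ng of purified LIG3 should restore it, arguing against an inhibitor or spoiled extract. Confirm by nick ligation of labeled oligo(dT) annealed to poly(dA).
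6. Run the bleomycin experiment once activity reaches its floor and before apoptosis climbs, typically on days 3 and 3.5. This choice has the largest effect on your result.

Comet tails may resolve normally, because LIG4 repairs most cellular double-strand breaks and LIG1 supports alternative end joining. Disable canonical joining if you want to examine the alternative route. Small late defects could be apoptosis, and trace LIG3 could still contribute, so confirm your conclusion in null cells sustained by another mitochondrially targeted ligase.

Not every lab sees this pattern, so trust your own time course. If you change cells or buffer, recheck timing and test specificity with ligase-deficient extracts.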